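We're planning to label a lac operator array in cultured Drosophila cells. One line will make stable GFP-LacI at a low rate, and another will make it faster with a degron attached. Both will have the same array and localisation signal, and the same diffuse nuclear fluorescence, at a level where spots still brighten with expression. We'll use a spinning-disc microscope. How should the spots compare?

Your lines reach one concentration with different rates of turnover. Concentration sets how quickly empty sites fill, but occupancy also depends on how quickly they are vacated. If bound molecules are open to destruction, that loss adds to ordinary dissociation. The effect is greatest for a protein that seldom lets go, and it shows when sites aren't saturated.

LacI is such a protein, and your spots are below saturation, so I suspect that the degron line will be dimmer. In budding yeast the gap is about 15-fold at around 100 nM free protein. Turnover is the probable cause, though the tag might also hinder binding directly. Don't carry that number over to fly cells or calculate one from half-life. If you assumed equivalence, you could mistake faint spots for a shortened array.

Matching free protein does not ensure matching occupancy, so measure the ratio. Image both lines over a range of expression with identical settings, subtract autofluorescence using unlabelled cells, and plot spot intensity against nuclear background separately for each. If the suspicion holds, the degron line should need more background to reach a given brightness. For the experiments themselves, I would use stable protein from a weak promoter, at the lowest expression near its plateau.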